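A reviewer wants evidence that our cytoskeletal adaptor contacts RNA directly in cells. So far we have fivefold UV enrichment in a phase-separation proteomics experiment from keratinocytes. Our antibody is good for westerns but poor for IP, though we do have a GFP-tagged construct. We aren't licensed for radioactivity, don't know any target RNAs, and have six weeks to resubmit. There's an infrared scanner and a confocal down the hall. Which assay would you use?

Use an infrared version of the CLIP labeling assay, pulling down your GFP fusion with nanobody beads. It needs no known targets, and a UV-dependent signal that survives harsh washes and SDS-PAGE is the accepted evidence for direct contact.

Express the construct at near-endogenous levels, using one or two 10 cm dishes of keratinocytes per condition. Irradiate at 254 nm with 150 to 400 mJ/cm², lyse, and treat with DNase and either low or high RNase I. Capture, then wash with 1 M NaCl and a denaturant such as 4 to 8 M urea. Dephosphorylate the RNA ends with T4 PNK, ligate an infrared dye-labeled adapter with T4 RNA ligase 1, run the gel, transfer to nitrocellulose and scan. Blot with your antibody in the other channel.

You want a smear that collapses to just above the fusion's size with high RNase and disappears without UV. Include GFP alone and a known binder such as GFP-HuR. Order the adapter today, as delivery may be your slowest step.

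In parallel, blot equal aliquots of your phase-separation fractions with and without UV and RNase, which covers the endogenous protein. Free protein carryover also rises with UV, so fivefold enrichment over a separately extracted control doesn't establish binding. Attached RNA slows the protein in the gel, so look for a stronger band at its normal size after RNase. An unchanged band means mostly free protein and leaves binding unproven.

If ligation proves troublesome, try pCp-biotin labeling with infrared streptavidin. I'd skip the confocal, since colocalization and proximity ligation can't establish direct contact.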